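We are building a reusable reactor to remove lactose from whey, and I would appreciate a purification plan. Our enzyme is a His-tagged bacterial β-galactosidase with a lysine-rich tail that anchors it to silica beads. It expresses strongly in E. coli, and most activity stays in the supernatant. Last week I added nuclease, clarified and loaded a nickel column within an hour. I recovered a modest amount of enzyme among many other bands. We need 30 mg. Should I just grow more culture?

Improve capture before scaling up. Soluble proteins with cationic tails often escape into the nickel flow-through and wash, so nuclease and quick handling may miss your main loss. Tag masking is a possible but unproven cause. A long incubation with the mild detergent sarkosyl (N-lauroylsarcosine) can greatly improve recovery and purity while leaving the enzyme folded.

1. Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Reserve a portion to purify untreated.
2. Before any centrifugation, add one volume of 2% sarkosyl in the same buffer to nine volumes of lysate, giving 0.2%.
3. Mix gently for 15–18 hours at room temperature. This treatment is the key change, and shorter or colder versions have not been validated.
4. Spin at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 µm and 0.22 µm membranes.
5. Load the column and wash with the Tris and salt buffer. Elute with a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
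6. Dialyze into detergent-free buffer, such as 166 mM sodium bicarbonate pH 8.0, because sarkosyl slightly alters conformation while present.
7. Blot the flow-through and wash from both portions for the target. Calculate yield as total eluted protein multiplied by fractional purity, comparing equal amounts of starting lysate.
8. Check aggregation by dynamic light scattering, and compare activity per mole of enzyme before coating beads. If a gel shows clipping, test a shorter or colder incubation.

Do not assume that another detergent will serve, since polysorbate 80 can leave a fusion impure and aggregated. The evidence covers only a few scaffolds, does not separate detergent from incubation time, and includes no comparison with nuclease, higher salt or imidazole during loading. Let your own split lysate decide, then size the culture from that yield.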